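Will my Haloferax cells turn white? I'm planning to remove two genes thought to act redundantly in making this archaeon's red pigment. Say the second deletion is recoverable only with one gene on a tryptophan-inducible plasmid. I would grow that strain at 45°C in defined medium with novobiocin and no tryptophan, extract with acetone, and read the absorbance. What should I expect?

Best answer: Look at what remains in the cells from the way you made them. When a mutant appears only with a spare gene present, people tend to keep the spare for good. But isolation can fail even when the mutant could live, and an uninduced spare often works a little.

Slight enzyme production could leave your cells pink or red even if the true null is white. You might then hunt for a third enzyme that doesn't exist. The drug and plasmid could also alter pigment levels. Such plasmids can sometimes be dropped, but you'll have to find out whether your double mutant allows it.

Try that before relying on tryptophan withdrawal. Bank the strain, passage several cultures in rich medium without novobiocin or added tryptophan, and screen for sensitive colonies about every ten generations. Check by PCR that the plasmid and every copy of both genes are gone. Sequence the parent and the strains before and after curing, and test additional mutations by restoration and separate knockout. If the null grows well without suppressors, compare its pigment with plasmid-free controls in medium lacking drug and inducer.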